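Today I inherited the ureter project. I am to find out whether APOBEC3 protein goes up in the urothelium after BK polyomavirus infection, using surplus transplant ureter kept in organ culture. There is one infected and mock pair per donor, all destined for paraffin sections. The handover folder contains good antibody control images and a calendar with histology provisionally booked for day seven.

I need the tissue to have reached the point of ejecting infected cells, because that is when APOBEC3 becomes visible. Day seven would invite a false negative, and even day 14 could give me widespread viral antigen with almost no response. I will rebook for about day 21.

I will co-label with large T antigen and count antigen-negative neighbours separately, expecting most of the APOBEC3 there. Since this schedule is only loosely established, I will inspect the first donor's sections for lytic nuclei and extrusion before committing the rest.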